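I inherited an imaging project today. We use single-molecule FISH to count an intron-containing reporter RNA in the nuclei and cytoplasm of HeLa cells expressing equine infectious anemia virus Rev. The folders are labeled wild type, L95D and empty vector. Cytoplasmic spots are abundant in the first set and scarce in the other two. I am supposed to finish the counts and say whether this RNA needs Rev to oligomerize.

The L95D construct has no added nuclear localization signal. That matters because the substitution impairs nuclear localization as well as oligomerization. I would expect an empty cytoplasm even for an RNA that barely needs oligomers, and counting single molecules cannot separate those explanations.

I'll insert an SV40 signal just before the stop codon of full-length L95D and make the matching wild-type fusion. Rescue is only partial, so I also want E109K, which localizes properly, although its milder assembly defect could miss a requirement. Immunofluorescence will show where each protein sits, and proximity ligation between two tagged copies will check association.

My slides need a short Rev-dependent RNA that should still export and a long one that should struggle. Failure of both would suggest a generally defective protein. Across Rev doses, including zero, I'll record nuclear, cytoplasmic and total spots, since decay could flatter the ratio.

I can argue for dependence if our reporter loses clearly more against wild type than the short RNA does. Longer RNAs tend to be more demanding, so the claim will cover this transcript alone, with its intron counted in its length.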